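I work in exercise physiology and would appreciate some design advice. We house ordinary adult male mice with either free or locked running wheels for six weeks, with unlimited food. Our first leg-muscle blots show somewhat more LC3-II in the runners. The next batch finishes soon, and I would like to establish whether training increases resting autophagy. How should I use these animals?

The customary comparison of untreated bands is ambiguous, because either faster production or slower disposal can raise LC3-II. You need to see what builds up when disposal is inhibited.

Before committing the runners, try colchicine against vehicle in fed, sedentary wild types. Give 0.4 mg/kg intraperitoneally, repeat after 24 hours, and take the tibialis anterior a day later. Expect an increase, but check, since experience varies between labs. Use the scatter to choose your sample size.

If the increase is clear, keep everyone fed and split each training group between drug and vehicle. Lock all wheels beforehand to limit acute exercise effects. Blot the groups together, normalize to a loading control, and compare their colchicine-minus-vehicle differences through the training-by-colchicine interaction.

If the pilot is flat, call resting flux unresolved and resist escalating, because mice can die at 0.6 mg/kg. Add groups fasted during dosing, as you would to study induced autophagy. They need explicit approval, water, close observation, and the shortest fast that demonstrably yields accumulation. Any training effect in those groups applies only to induced flux.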